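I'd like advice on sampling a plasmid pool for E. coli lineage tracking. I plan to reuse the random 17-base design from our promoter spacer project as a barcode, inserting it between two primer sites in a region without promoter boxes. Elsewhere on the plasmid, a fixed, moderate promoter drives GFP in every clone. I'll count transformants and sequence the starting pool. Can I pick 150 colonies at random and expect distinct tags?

Yes, ordinary random picking is reasonable here.

Random stretches of this length give a heavily skewed set of clones when they sit between consensus sigma70 boxes driving a fluorescent reporter, where each insert is part of a near-optimal promoter. Yours has no boxes around it. The evidence on promoterless inserts is limited, but the skew is absent there. Your GFP promoter is the same in every clone and gives no tag an advantage, so extra promoter control libraries would add little.

Use the starting-pool reads for routine barcode quality checks. Merge sequencing errors with their parent tags, look for empty vector, and inspect base frequencies for uneven synthesis. Evenly mixed bases give 4^17 possible tags, or about 17 billion. For n independent transformants, the expected number of matching pairs is n(n − 1)/2 divided by 4^17, which is below one in a million for 150.

Pick your 150 well-separated colonies from the original transformation plates, sequence their tags, replace any siblings or empty clones, and start the tracking experiment.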